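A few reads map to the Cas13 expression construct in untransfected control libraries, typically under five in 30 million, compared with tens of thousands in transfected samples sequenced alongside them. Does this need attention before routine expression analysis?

No, you can go ahead with the analysis. Five reads in 30 million, against tens of thousands in the transfected samples, is roughly 0.01 to 0.05% of the positive signal. That is ordinary background for libraries sequenced together, most likely from index hopping or other barcode misassignment, perhaps with trace carryover during library preparation.

Even if every one of those reads came from a transfected sample, the same fraction of its other transcripts would have a negligible effect on differential expression. The only visible consequence is a few stray counts for genes that are very high in one group and absent in the other, just like the construct itself.

For the analysis, I'd do the following:

- Keep all the controls and use your usual low-count filter, such as edgeR's filterByExpr. There is no need to subtract background or resequence.
- Keep the construct in the alignment reference, but report it separately from endogenous genes. Its counts per million are a handy check on sample identity and transfection consistency, whereas its fold change over a near-zero control means little.

I'd only revisit this if one control had hundreds or thousands of construct reads, or clustered with the transfected samples, which would suggest mixing or a swap. Unique dual indexes will reduce hopping in future runs if you aren't already using them.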